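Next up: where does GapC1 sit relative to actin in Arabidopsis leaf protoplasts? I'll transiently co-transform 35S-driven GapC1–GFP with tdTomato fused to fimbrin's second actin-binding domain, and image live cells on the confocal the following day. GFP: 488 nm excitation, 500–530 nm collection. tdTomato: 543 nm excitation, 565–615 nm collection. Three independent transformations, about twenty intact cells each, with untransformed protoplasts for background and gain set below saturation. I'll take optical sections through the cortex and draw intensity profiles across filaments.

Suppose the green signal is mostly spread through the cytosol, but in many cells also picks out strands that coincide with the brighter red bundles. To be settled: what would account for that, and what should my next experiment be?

Let's draw the protoplast: a huge vacuole, with cytosol squeezed around chloroplasts and into strands. Thick actin bundles run inside those strands, including ridges at the cortex. Any soluble protein looks brighter there because more cytosol fills the optical section. That can easily give matching intensity peaks without binding.

We also have to ask whether all the green comes from GFP. Our 488 nm line excites tdTomato, and although mature tdTomato emits almost nothing at 500–530 nm, its immature or green-emitting chromophores can. That signal is weak, but a heavily decorated bundle could show above dim cytosol. Sequential scanning would not remove it, and untransformed cells cannot reveal it.

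Our likeliest explanation is soluble GapC1 filling the cytoplasm around bundles, possibly with green emission from the marker itself. We cannot yet claim actin association.

Next, we image tdTomato–ABD2 alone, GapC1–GFP alone, and free GFP with tdTomato–ABD2, using identical settings and comparable expression. Green bundles with the marker alone identify spectral contamination, while similar strands with free GFP identify cytosolic volume. Only if GapC1 is enriched beyond both controls, ideally measured against a soluble reference in the same cell, should we pursue binding by FLIM-FRET or co-sedimentation.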